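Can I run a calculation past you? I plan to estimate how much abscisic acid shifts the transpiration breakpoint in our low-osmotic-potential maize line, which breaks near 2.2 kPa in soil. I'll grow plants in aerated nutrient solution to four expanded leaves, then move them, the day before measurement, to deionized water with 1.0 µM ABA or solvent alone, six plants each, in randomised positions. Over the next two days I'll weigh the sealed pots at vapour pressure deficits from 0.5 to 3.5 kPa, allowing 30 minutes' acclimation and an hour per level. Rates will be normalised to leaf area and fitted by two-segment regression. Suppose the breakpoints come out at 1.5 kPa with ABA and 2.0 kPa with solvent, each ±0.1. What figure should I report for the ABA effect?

The choice of baseline matters most here. Moving roots into deionized water could alter their hydraulic conductance and shift the breakpoint by itself, particularly in a line with low osmotic potential. However, both groups undergo that transfer, and your solvent plants break at 2.0 kPa, close to the 2.2 seen in soil. That suggests a small disturbance, with little sign that the system is masking or exaggerating the response. Comparing ABA directly with soil would give 0.7 kPa, but would mix the hormone effect with the change of medium.

Sealed pots could also run short of oxygen and restrict water uptake. To explain the gap, this would have to affect the ABA plants much more than the controls, which is unlikely with identical handling and a near-normal control breakpoint.

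Report that 1.0 µM ABA lowered the breakpoint by 0.5 kPa, from 2.0 to 1.5, relative to solvent controls in deionized water. If each ±0.1 is an independent standard error, the difference is 0.5 ± 0.14 kPa, with a rough 95% confidence interval of 0.2 to 0.8 kPa. Give the soil value only as context.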